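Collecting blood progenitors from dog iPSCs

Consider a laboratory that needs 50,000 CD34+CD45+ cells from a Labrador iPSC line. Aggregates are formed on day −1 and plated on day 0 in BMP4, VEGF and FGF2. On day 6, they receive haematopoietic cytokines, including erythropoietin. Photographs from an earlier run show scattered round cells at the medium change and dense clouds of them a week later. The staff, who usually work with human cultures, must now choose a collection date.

Plan to collect on day 7. Double-positive cells emerge with the first round cells, around the cytokine switch, and can disappear by day 9. Waiting until day 12, as for human cultures, gives more floating cells but misses these apparently primitive progenitors, as the culture turns erythroid. Because this timing rests on one protocol and apparently one line, confirm it by staining daily on days 5–9. Choose the day when viable cells per well multiplied by the double-positive fraction is highest. To reach 50,000 cells, plate more wells instead of waiting longer.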